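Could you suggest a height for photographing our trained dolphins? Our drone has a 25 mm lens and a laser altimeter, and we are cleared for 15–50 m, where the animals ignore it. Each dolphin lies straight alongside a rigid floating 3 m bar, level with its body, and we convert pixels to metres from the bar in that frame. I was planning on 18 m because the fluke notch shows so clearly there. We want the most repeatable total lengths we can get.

Keep scaling every frame from the bar, and fly at 18 m as you planned. Length is 3 m × dolphin pixels / bar pixels, so flight height cancels out.

Low flights cost precision when the scale comes from the altimeter. Tilt and poor returns over water can then put the height out by a few tenths of a metre, which is roughly 2% at 18 m and a good reason to climb. Your laser reading never enters the calculation. Going higher would only leave fewer pixels on both the dolphin and the bar.

Calibrate the lens, point the camera straight down, and keep both objects near the centre of the picture. Choose frames in which the animal is straight and still level with the bar, since a difference in distance from the camera would give them different scales. Mark the rostrum tip, the fluke notch and both bar ends. Average several hovers for each dolphin, and report the standard deviation between hovers as your repeatability. If you have tape measurements, use them to check for bias.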